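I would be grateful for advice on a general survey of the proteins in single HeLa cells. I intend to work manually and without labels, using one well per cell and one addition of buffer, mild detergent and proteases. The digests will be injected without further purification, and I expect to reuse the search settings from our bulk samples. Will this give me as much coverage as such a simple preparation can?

Your ingredient list has no reducing agent. That is common in single-cell work, but in manual HeLa digests it means that cysteine-containing peptides go unseen, since disulfide bonds put them beyond a routine search. You would still identify plenty of proteins, so nothing would look wrong. Including dithiothreitol (DTT), even with no alkylation, makes those peptides detectable. Total precursors go up by approximately a fifth, and proteins by under a tenth.

First, put DTT at 250 µM into your single addition. That level is effective, although it hasn't been established as the best. A suitable base is 0.05% dodecyl maltoside in 30 mM triethylammonium bicarbonate at pH 8.5, with 10 ng/µL trypsin and 5 ng/µL Lys-C. Add no alkylating reagent, and run the digestion just as you intended.

Next, acidify the completed digest, for example with 1 µL of 1.5% formic acid into about 4 µL. Store it cold until it is injected, with nothing else done to it in between.

Then edit those bulk search settings, because this matters as much as the reagent. Bulk samples are normally alkylated, so their searches treat carbamidomethylation as fixed. Your cysteines will be unmodified, and you must search them that way to find them at all.

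Finally, measure the benefit yourself, since findings are not uniform across labs. Divide similarly sized cells on one plate between your mix with DTT and your mix without it, and randomize the run order. Analyze them with no sharing of identifications between runs, then look at how many cysteine precursors, total precursors and proteins each gives.

You would want alkylation if the peptides were going back to neutral or basic pH, where free thiols can reoxidize, and you would avoid DTT if you were studying native disulfides. Your survey involves neither, so make DTT part of your standard mix.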